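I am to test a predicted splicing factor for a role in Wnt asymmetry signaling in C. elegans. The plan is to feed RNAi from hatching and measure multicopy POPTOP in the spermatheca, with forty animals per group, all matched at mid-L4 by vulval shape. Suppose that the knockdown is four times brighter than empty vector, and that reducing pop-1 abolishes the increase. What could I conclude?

Developmental delay is the obvious objection, but staging by vulval shape takes care of that.

I am less comfortable inferring a pathway's activity from an artificial target of its transcription factor. A target with very many binding sites might respond to how much factor is available. Where signaling works partly by removing that factor, a failure of signaling could then raise the output.

That seems possible here. LIT-1 promotes signaling by driving POP-1 out of nuclei, yet losing it can brighten gonadal POPTOP two- to threefold. The link to nuclear POP-1 is only correlative, but I could be calling my gene an inhibitor when it helps the pathway. The pop-1 result wouldn't protect me, since both stronger signaling and failed export would need POP-1 to light the array.

So I could conclude only that the knockdown raises a POP-1-dependent reporter. Findings differ between labs, and I will check our strain's direction with a temperature-sensitive lit-1 mutant shifted for the final day.

To classify the gene, I need localization and fate. I will image GFP::POP-1 and LIT-1::GFP in the spermatheca, where more nuclear POP-1 with less LIT-1 would suggest impaired export. I will also count seam cells after treating mothers, weakening the RNAi if necessary. Excess nuclear POP-1 with fewer than 16 cells per side would mean that the gene probably restrains POP-1 and may promote signaling.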